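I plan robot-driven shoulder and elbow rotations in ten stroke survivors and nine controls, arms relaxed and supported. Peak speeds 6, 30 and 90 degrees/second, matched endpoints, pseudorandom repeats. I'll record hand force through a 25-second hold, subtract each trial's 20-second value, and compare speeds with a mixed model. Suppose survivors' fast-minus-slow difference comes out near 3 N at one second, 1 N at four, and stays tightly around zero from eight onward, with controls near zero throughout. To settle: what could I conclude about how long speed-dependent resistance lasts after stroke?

The subtraction forces the speed difference to zero at 20 seconds, so could it be concealing a lasting effect? The informative part is the rest of the hold. A component still decaying would leave a positive difference at eight seconds, shrinking towards 20 and turning negative afterwards. Even with a 30-second time constant, it would lose about a third of its size between eight and 20 seconds. Values tightly around zero from eight to 25 leave little room for that. Only an almost constant offset would escape, and with matched endpoints the unsubtracted forces will show directly whether there is one. Such an offset would not alter the shape or timing of the measured decay.

Controls show no comparable difference, so ordinary limb inertia and robot settling are poor explanations.

I could conclude that faster movement leaves survivors with extra, transient resistance that loses about two-thirds of its size between one and four seconds and has died away by about eight. That timing applies to the speed-dependent transient, and total resistance may stay elevated for longer.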